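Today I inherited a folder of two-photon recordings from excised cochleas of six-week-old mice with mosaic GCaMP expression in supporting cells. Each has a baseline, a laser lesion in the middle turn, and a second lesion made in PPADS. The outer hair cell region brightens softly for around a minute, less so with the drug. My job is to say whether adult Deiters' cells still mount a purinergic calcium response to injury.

A quick regional average could credit these cells with calcium signals they never produced. This region can brighten after injury with no sensor present, for a similar time and with sensitivity to PPADS. My two most persuasive observations thus fit either explanation.

What I need most is the same experiment in littermates lacking GCaMP, at the same age, turn, depth, power, gain and lesion size. One flat recording will settle nothing, since the effect comes and goes. Its size is poorly established, so I need several animals on our microscope.

Meanwhile, the mosaic helps. I can use GFP staining and standard-deviation projections to outline expressing cells and their unlabelled neighbours separately. After background subtraction, I will subtract each outline's 30-second prelesion mean and compare genotypes on that difference, because faint baselines inflate ΔF/F₀. Both genotypes also need paired PPADS lesions at fresh sites, plus drug-free pairs to reveal order effects.

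I will answer yes only if the response respects expressing cells' borders, clearly outstrips the negatives, and loses more signal to PPADS than they do.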